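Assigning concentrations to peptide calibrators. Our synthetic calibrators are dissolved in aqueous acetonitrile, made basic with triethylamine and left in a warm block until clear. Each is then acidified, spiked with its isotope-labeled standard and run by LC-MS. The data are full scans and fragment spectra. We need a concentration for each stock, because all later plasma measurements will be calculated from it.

Most people would integrate the expected mass and divide by the standard. That can read low, because even new or distilled triethylamine can contain acetaldehyde, which condenses with N-termini. The standard, added later, misses this exposure.

1. Extract a second trace at +26.016 Da divided by the charge, since modified peptide falls outside the usual window. Trimethylamine would add 12.000 Da and tripropylamine 40.031 Da.
2. Check accurate mass and fragments. Shifted b ions with unchanged y ions support an N-terminal Schiff base.
3. Remake the stocks with pretreated base. Mix n-propylamine into the triethylamine solution at 7–9 mol% of the triethylamine, and wait 20 minutes at room temperature before adding peptide. This matters most, because the primary amine captures the aldehyde first.
4. Compare aliquots with no base, untreated base and pretreated base. Only the untreated base should give the adduct.
5. Assign concentrations from the pretreated stocks, and apply no fixed correction to old values. The evidence comes mainly from molar amine concentrations, so losses in dilute base may be small and need measuring.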